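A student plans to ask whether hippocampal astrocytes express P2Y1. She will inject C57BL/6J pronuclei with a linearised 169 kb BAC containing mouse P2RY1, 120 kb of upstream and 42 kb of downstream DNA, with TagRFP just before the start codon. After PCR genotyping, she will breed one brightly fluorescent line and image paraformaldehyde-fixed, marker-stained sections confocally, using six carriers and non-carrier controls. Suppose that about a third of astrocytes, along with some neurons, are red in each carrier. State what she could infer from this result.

My first question is whether the red pattern belongs to P2ry1 or to the insertion site. Six carriers from one line share an integration, so their agreement cannot settle that. However, 120 kb upstream and 42 kb downstream should contain most local regulatory elements and substantially buffer neighbouring chromatin. To overturn the reading, an outside enhancer would have to switch on the reporter in many astrocytes that normally never use the gene. That is possible, but uncommon with large, intact BACs, where integration more often affects brightness or completeness of labelling. Astrocytic expression also fits established P2Y1-dependent calcium signalling, and some neuronal expression is expected.

Next I consider what the fluorescence measures. TagRFP placed before the start codon reports transcription from the transgene. Copy number, reporter persistence and detection threshold could appreciably shift the fraction scored, especially in a line chosen for brightness. They are much less likely to create an entire positive population, while non-carriers and confocal marker staining address autofluorescence and cell identity.

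I think she can reasonably infer that P2ry1 regulatory sequences are active in a subset of hippocampal astrocytes and some neurons, which is good evidence that these cells express P2Y1. She should report one third as the fraction detectably labelled in this line, without assuming that the remainder lack the receptor or that every red cell has functional surface protein. A second founder line or in situ hybridization for endogenous P2ry1 would strengthen that conclusion.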